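Heparin looks like an inhibitor of HTLV-1, because the virus attaches to heparan sulfate. Yet when 50 U/mL heparin is added to human plasmacytoid dendritic cells (pDCs) cultured with an HTLV-1-infected line, both type I interferon and pDC–infected cell conjugates increase. Heparin also raises the interferon response to isolated viral biofilm, the virus-bearing surface matrix. Transmission to reporter T cells does not detectably change. Treating heparin as a block here would therefore mislead you, as would inferring transmission from interferon.

Results with free virus are an unreliable guide to co-culture. The neuropilin ligand VEGF165 reduces free-virion binding to T cells, but not binding, interferon or transmission with infected cells. Some soluble competitors do work: the envelope's receptor-binding domain (RBD) reduces all three.

Why heparin increases sensing isn't established. It may bridge the matrix and the pDC, or it may raise pDC responsiveness or uptake while separately clumping cells.

Before borrowing an inhibition result, check which form of virus it used and when the reagent was added. Heparin present during biofilm extraction reportedly lowers infectivity, though timing isn't established as the reason. Then test the competitor in your own system:

1. Compare interferon with and without it, within each donor and across doses. A workable setup uses 20,000 cells of each type, with supernatant collected at 20–24 hours.
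2. Measure transmission in parallel, and include RBD as an inhibition control in both assays.
3. Stimulate pDCs with a TLR7 agonist, with and without competitor. If that response shifts, suspect a direct effect on pDCs.
4. Count contacts separately. One workable way is to culture 100,000 fluorescent infected cells with 40,000 pDCs for 4–5 hours in low-adherence plates, then fix and stain for CD123. By imaging flow cytometry, express conjugates as a fraction of conjugates plus single cells. Compare within a line, since lines that form more conjugates do not necessarily induce more interferon.

Expect the increase at this heparin dose with healthy-donor pDCs in vitro, though it apparently rests on one infected line. Heparin's effect at other doses, with other infected cells or with other viruses is open, so run the comparison there too.

Judge each outcome separately. Count a competitor as blocking transmission only if transmission falls, and as blocking sensing of infected cells only if interferon falls while the agonist response holds. If an outcome stays flat or rises while RBD lowers it, do not treat the competitor as a block for that outcome at that dose.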